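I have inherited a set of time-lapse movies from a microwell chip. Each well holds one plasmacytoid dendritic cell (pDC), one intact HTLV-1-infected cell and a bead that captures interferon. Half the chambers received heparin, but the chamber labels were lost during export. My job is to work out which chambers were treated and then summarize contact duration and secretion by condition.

Normally I would call the chambers with less contact and less interferon the treated ones, but that could reverse the labels. These virions sit in surface matrix, probably sheltered from competition, and heparin may glue that matrix to the pDC. I should expect treatment to raise both readouts.

That expectation is thinly supported, and labeling by outcome is circular anyway. I'll recover the loading record or rerun the chip, then compare contacts and secretion separately within donors. Transmission needs its own reporter assay, since it may not move at all.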